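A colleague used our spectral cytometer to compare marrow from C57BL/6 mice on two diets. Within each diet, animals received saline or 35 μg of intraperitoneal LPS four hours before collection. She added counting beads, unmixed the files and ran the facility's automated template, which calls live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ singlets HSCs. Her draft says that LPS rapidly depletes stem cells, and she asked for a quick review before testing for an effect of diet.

The depletion claim needs a recount with CD201 removed from the template's definition. HSCs lose much of their surface CD201 within four hours of LPS, whereas numbers in the conventional gate are expected to stay steady. Demanding CD201 multiplies the LPS-to-saline ratio by the positive fraction in treated HSCs divided by that in controls. A halving of that fraction therefore reads as a 50% loss. Better unmixing cannot help, and keeping CD201 while dropping Sca-1 has the same flaw.

The reanalysis should run as follows.

1. In all four groups, select live singlets, exclude lineage-positive cells, and take c-Kit⁺ Sca-1⁺ events.
2. Make CD48⁻ CD150⁺ the last gate that defines an HSC.
3. For each mouse, compute HSCs per bone as (HSC events ÷ bead events) × beads added ÷ fraction of the bone's marrow stained.
4. Place the CD201 threshold with a fluorescence-minus-one control. Tabulate its intensity, the percentage positive, and the positive and negative counts.
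5. Compare LPS with saline within each diet. If negative cells rise as positive cells fall and the total holds, describe a change in phenotype.
6. Superimpose the groups' Sca-1 and c-Kit histograms. Where both the intensities and the total change, count with and without Sca-1 to look for contaminating progenitors.

She should not dismiss the CD201⁻ cells as impurities. In unchallenged mice they engraft more weakly and lean toward myeloid output, but they can make several lineages and regenerate both subsets.

Support for the conventional gate's stability is slim and covers only this early time, dose and strain, so the histogram check matters for each diet. Later sampling or another stimulus, especially one that induces interferon, needs a pilot time course because Sca-1 induction may inflate counts. A 24-hour group would test for the expected return of CD201. Any statement about functional stem cell numbers would require transplantation.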